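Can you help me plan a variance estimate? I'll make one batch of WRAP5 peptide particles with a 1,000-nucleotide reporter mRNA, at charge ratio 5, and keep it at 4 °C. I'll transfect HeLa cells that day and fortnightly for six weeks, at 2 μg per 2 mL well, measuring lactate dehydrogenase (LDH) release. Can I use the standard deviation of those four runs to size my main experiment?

Your repeats are spread across the lifetime of a single mixture. When components can keep interacting, successive samples record a trend as well as random error. Even freezing is no guarantee: the metabolite NAD+ can climb in frozen water extracts of blood spots, probably through surviving enzymes.

In your series, the trend should be downward, probably because damaging free peptide becomes scarcer. You would count that decline as noise and overestimate the replicates needed, while your mean would describe neither fresh nor old particles.

For WRAP5, batches of different ages are effectively different formulations. At your dose, new particles give about 20–40% of maximal LDH release, but after 30–90 days of refrigeration they give very little and still express well. The evidence is sparse, and nobody can tell you how early the change occurs.

Choose one age for both the pilot and the main experiment. If you want healthy cells, make a separate batch for each run, staggered so that each has spent 30 days assembled at 4 °C. Include fresh particles on the first plate to check the benefit, and calculate your standard deviation from the age-matched runs alone.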